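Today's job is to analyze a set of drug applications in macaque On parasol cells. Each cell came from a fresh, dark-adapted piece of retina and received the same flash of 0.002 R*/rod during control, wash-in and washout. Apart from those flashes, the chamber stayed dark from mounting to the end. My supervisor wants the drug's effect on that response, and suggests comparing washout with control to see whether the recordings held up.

These data come from repeating one weak probe under unchanging illumination while the bath solution changes. Repeated dark measurements become misleading when backgrounds intervene, because exposure appears to weaken the circuit's suppression of small responses. That would call for a dim reference background. My tissue never saw a background, so the suggested check is appropriate.

I will subtract each preflash baseline, average within each period and divide the drug response by control. Washout agreeing with control within trial-to-trial uncertainty supports stability, while a mismatch could mean drift or incomplete washout.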